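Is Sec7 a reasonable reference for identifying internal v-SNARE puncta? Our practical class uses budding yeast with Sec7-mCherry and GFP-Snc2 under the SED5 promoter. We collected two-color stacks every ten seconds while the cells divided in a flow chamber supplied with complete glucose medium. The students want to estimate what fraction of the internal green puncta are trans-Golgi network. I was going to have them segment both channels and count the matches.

Yes, go ahead with Sec7. It is a standard trans-Golgi network marker under these conditions.

Marker choice becomes a concern during starvation, such as a shift into potassium acetate. Golgi PI4P falls, and some peripheral proteins, including clathrin, leave the membrane. Sec7 is also peripheral, so in starved cells you would validate it against an integral protein such as Drs2 or Tlg2. Your cells were dividing with a continuous supply of complete glucose medium, so that concern does not apply and you need no new strain.

Have the students check channel alignment, subtract background, and segment the puncta in three dimensions using consistent settings. They should exclude signal at the cell surface and bud neck. For each cell, divide the number of internal green puncta that overlap Sec7 by the total number of internal green puncta. Treat successive frames as repeated measurements of that cell.

Expect partial overlap, because Golgi compartments mature and the v-SNARE also travels in other carriers. An unmatched green spot does not mean the marker has failed.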